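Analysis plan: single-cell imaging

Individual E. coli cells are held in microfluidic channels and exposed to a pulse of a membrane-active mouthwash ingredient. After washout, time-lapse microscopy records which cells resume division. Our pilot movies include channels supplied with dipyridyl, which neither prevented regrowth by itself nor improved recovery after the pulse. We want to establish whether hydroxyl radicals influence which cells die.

A quick verdict of radical-independent death would mistake adding a chelator for removing radicals. Dipyridyl that spares unstressed cells can amplify radical signal, DNA damage and killing during membrane attack. This is not universal, and some compounds show protection, so check it in the device.

Image vehicle and ingredient channels at 0, 250 and 500 µM dipyridyl, using at least three independent cultures. Record hydroxyphenyl fluorescein intensity per cell, with dye-free channels and identical illumination. For each dose, calculate log10(fraction regrowing after vehicle / fraction regrowing after ingredient), and confirm with colony counts from parallel cultures.

First ask whether co-treated cells became dimmer than cells given the ingredient alone. If they did not, classify the test as inconclusive. If both fluorescence and death declined, radicals may contribute. Baseline fluorescence with continued death suggests that they are not required.

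In every case, compare signal and killing in chelator-free aerobic and anaerobic tubes, since many chips admit oxygen. Use anaerobic starters and purged medium, verified by an obligate aerobe's failure to grow. Undiminished killing means that reactive oxygen is dispensable.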